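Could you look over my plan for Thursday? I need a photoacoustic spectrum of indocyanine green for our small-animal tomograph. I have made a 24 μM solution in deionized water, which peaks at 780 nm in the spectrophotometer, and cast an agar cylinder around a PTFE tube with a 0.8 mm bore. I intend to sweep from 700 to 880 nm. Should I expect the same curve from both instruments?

Probably not. Aqueous ICG sticks to PTFE and apparently aggregates, giving a peak roughly 20 nm redder and more nearly equal bands. Evidence for that figure is thin, so check your own setup.

Add identical tubes of water and absorbance-matched copper and nickel sulfate. Look at the cross-sections first, because an ICG ring beside solid sulfate discs indicates wall-bound dye. Multiply each background-subtracted, whole-tube spectrum by copper's cuvette absorbance divided by copper's signal. If nickel then matches its cuvette curve and ICG doesn't, suspect the container, and don't use that spectrum for free dye.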